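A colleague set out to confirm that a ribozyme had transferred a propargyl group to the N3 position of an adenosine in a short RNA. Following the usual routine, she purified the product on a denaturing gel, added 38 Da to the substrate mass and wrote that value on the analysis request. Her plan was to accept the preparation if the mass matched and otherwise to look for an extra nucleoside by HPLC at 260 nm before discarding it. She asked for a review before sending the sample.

Change the expected shift to +28.03 Da, and keep the preparation even if +38 is absent. Alkylation at N3 makes C2 vulnerable to water, which opens the larger ring of the base. The formamide produced does not survive routine gel purification either, but loses its formyl group to become a stable aminoimidazole. Both planned checks could therefore reject good material.

Begin by listing the three possible shifts. For a group adding Δ, they are Δ, Δ + 18.01 and Δ − 9.98 Da, which for propargyl means roughly +38, +56 and +28. Only the last is expected in this sample. Had the group been methyl or allyl, a mixture of all three would have been plausible.

Then send two more tubes, one containing unmodified RNA and one taken straight from a new reaction. A product that reads +38 when crude and is 10 Da lighter once purified points to opening and deformylation, with no need to invoke double methylation or formylation.

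Test the handle next. Copper-catalysed coupling to biotin azide should slow the purified RNA on a gel, because the alkyne is unharmed.

If that leaves any question, digest to nucleosides and use positive-ion LC-MS. Search for the final product at m/z 296.13, the formamide at 324.13 and the original adduct at 306.12. Persistent 306.12 calls for retention-time comparison with the stable N1, N6 and 2′-O isomers. Absorbance alone is inadequate, as the product appears faint at 260 nm and guanosine can mask it. Some loss of adenosine may be all that shows.

Finally, record the scope of the assignment. Propargylated 1-deazaadenosine and 7-deazaadenosine remain at +38, with the former also depurinating, and deoxyadenosine gives an additional product consistent with an abasic site. The mechanism rests on masses, atomic substitutions and click behaviour in short RNAs. How quickly it proceeds, and at which stage of purification, remains unsettled, so any different workup needs a fresh search for all three forms.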